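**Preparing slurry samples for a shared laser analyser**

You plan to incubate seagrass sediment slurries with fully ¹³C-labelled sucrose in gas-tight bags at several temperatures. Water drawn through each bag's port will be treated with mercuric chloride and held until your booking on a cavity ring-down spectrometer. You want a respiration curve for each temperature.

Reading each vial as a snapshot can overstate respiration, because poisoned slurry water sometimes shows signs of further metabolism. No analyser can tell when the ¹³CO₂ formed.

Verify that every vial is dosed and mixed. At each draw, including zero, immediately freeze a second portion at −20 °C, then quantify its sucrose by gas chromatography–mass spectrometry. This safeguard is in use but has not been tested against poisoning alone, and some failures can slip through. Multiply the moles of sucrose lost by twelve. Omit and report vials whose above-background inorganic ¹³C exceeds that amount beyond analytical error.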